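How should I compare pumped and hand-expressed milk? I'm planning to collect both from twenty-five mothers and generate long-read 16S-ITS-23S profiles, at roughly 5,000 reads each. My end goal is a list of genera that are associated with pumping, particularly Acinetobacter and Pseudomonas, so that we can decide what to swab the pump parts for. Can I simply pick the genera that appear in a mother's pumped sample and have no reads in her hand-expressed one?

That shortcut could label a genus as introduced by the pump when it is also abundant in the hand-expressed milk. Your sequencing approach can assign zero reads to a major genus in one sample and still detect it in others. So neither the paired positive nor the usual 3/N calculation, which gives 0.06% at your depth, shows that it is scarce.

This has only a slender basis so far, and what happens in one laboratory doesn't always happen in the next. Find out where yours stands before making the list.

First, and most importantly, get a mock community that includes Acinetobacter, Pseudomonas and your other likely candidates. Take two aliquots through exactly the extraction, PCR, sequencing and analysis you will use for milk. You need all members to come out near their expected levels in both.

Next, map the mock reads to its reference sequences, both before filtering and afterwards, and go through the unassigned pile. A genus that is there initially and gone at the end calls for a pipeline fix and another check. If even the raw reads lack it, you need a different assay, one that sees it in the mock, to confirm any absence in milk.

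Then check composition and the zeros driving your list with short-read V3–V4 sequencing of bead-beaten DNA. StrainID, if that is your kit, detects fewer genera in milk than short reads do, although whether the missed ones are abundant remains open. Run blanks, because short reads bring more background. They have no established detection limit either, so use targeted qPCR to confirm a numerical bound.

If the mock passes, use ordinary depth limits for its strains in your paired comparison. If it fails or omits a candidate, mark those zeros "not detected by this workflow", attach no ceiling, and keep that genus off your pump-only list until an independent assay supports including it.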